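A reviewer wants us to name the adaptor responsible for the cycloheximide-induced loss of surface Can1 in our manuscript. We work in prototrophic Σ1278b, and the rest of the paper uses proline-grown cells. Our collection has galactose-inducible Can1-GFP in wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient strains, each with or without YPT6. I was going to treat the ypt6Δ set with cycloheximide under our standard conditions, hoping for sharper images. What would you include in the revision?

I would run two other experiments, because cycloheximide on proline is expected to internalise Can1 in every adaptor mutant, with or without Ypt6.

To address cycloheximide, grow the YPT6 strains at pH 6.1 on 10 mM ammonium sulfate and apply 50 µg/mL for three hours. TORC1 activity can still rise there, and the response should depend on Bul1/2.

To connect with your proline figures, grow the ypt6Δ set on proline and add ammonium in place of the drug. This also acts through Bul1/2, and the recycling defect keeps internalised Can1 from returning.

In both, withhold arginine, lysine and histidine to avoid substrate-driven Art1 recognition, and end galactose induction with 3% glucose an hour beforehand. Report mean membrane over mean internal fluorescence against untreated controls. Support this with a 30-minute blot for ubiquitin conjugates and a rapamycin-sensitive Npr1 shift.

State the requirements separately for each condition, without assigning your original observation to Bul1/2. The adaptor-independent route is poorly characterised, so check it in your triple mutant and tell the reviewer that its mechanism is unknown.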